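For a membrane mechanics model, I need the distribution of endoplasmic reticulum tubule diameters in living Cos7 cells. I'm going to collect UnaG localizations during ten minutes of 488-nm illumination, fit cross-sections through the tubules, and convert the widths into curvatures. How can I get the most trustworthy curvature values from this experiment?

Each localization comes from a flash that usually ends when UnaG's bilirubin is photo-oxidized. Fewer photons mean poorer positions, inflated widths and underestimated curvature, so aerated medium works against you.

Image in glucose-containing medium with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. Blinking continues, and Cos7 cells survive for hours after ten minutes at 300 W/cm². Molecules are brighter in fixed cells, but the live gain is undetermined, so measure your own precision. Check health against unlit cells in both media, and if it holds, fit curvatures from these recordings.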